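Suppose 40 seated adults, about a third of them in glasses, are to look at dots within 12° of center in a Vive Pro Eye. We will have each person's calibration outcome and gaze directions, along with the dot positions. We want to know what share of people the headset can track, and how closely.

A quick tally of first calibrations would count some trackable people as untrackable, and some poor sessions as good.

Consider how a sample arises. Illuminators light the eye and a camera images it. Informal experience is that glasses tend to fold the headset's lower rubber flaps over those illuminators, sometimes leaving the view intact, and that lenses fog before the headset warms. Either could plausibly spoil calibration. So warm the headset until all lenses stay clear, fold the flaps down, and calibrate with glasses on. After a failure, inspect both, refit and retry. This generally works, although reseating alone might explain it.

Next, calibration returns only pass or fail, so quality needs its own measurement. In every session, show head-fixed dots covering your positions and depths. Drop each dot's first 0.5 s and keep the next 1 s. The mean angle between gaze and the eye-to-dot direction is accuracy, and its standard deviation is precision. Both are worse with glasses, even after a pass.

Count someone as untrackable only after refitting, and report quality separately for glasses wearers.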